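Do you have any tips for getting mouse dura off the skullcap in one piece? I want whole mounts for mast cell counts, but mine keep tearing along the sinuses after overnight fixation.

Shorten the fixation first. Overnight fixation makes dura less forgiving, and it is anchored most firmly at the sutures, right over the sinuses. Perfuse with PBS, fix the skullcap for about two hours in 4% paraformaldehyde at 4°C, then rinse and dissect submerged in PBS under a microscope.

Score around the entire inner rim and lift the edge with fine forceps. Work inward from both sides, pushing the membrane off the bone with a blunt spatula or closed curved forceps. Leave the sagittal sinus and confluence until last, and snip any tethers with spring scissors. Cutting the cap generously behind lambda keeps the transverse sinuses intact and gives you a margin to hold.

For caps already fixed overnight, try two or three days in 10% EDTA at pH 7.4 before peeling, checking your stain on a spare first. If they still tear, stain the dura on the bone and peel it last, or take the two halves separately and count matched regions beside the middle meningeal artery.

Float the tissue onto a charged slide, make a few small edge cuts and flatten it with a wet brush. Acidified 0.1% toluidine blue or fluorescent avidin both work well. Exclude torn or pinched areas from counts, and avoid stretching unfixed dura, since handling alone can degranulate mast cells.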